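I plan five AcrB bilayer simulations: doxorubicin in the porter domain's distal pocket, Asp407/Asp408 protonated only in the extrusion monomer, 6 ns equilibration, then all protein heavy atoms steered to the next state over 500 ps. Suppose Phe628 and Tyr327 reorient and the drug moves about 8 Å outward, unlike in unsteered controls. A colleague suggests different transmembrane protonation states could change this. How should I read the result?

For protonation to change this result, its effect would have to reach the distal pocket during the run. Asp407 and Asp408 lie in the membrane, roughly 40 to 50 Å away, so their direct electrostatic pull on doxorubicin is weak and heavily screened. In the working pump they act at a distance by shifting transmembrane helices, which then rearrange the porter domain. Here the steering supplies that rearrangement, driving every protein heavy atom towards the same target whichever charges are assigned. Six nanoseconds of equilibration is also very short for a different assignment to remodel the pocket beforehand. Other protonation states could alter local hydration and the work of steering, but should leave the pocket's path much the same.

The comparison with unsteered controls therefore stands, and a protonation series isn't needed for this question. The imposed transition, which includes the reorientation of Phe628 and Tyr327, displaces the unsteered drug about 8 Å outward. I would report that as support for pocket closure moving doxorubicin from its binding site towards the exit.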